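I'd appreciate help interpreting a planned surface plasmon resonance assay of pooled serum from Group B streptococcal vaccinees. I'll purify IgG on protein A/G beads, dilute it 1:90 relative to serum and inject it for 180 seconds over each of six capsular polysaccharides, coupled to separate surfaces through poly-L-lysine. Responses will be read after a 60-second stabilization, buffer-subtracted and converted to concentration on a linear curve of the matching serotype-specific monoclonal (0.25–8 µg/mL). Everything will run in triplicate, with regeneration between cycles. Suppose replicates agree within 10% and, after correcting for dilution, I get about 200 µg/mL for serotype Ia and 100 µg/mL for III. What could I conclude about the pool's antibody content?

Working backwards, I get about 2.2 µg/mL for Ia and 1.1 for III in the injected sample, both within the curves. I'd then follow the antibody from serum to see what those numbers represent.

At the beads, much of the IgM and IgA goes into the flow-through, and some IgG stays bound or is damaged by elution. Correcting for dilution restores none of this. A 20% IgG loss would leave the broad picture intact, but the discarded classes can be a substantial part of an antipolysaccharide response. The separation is also imperfect, because protein A binds many VH3 Fab regions regardless of class. Any retained IgM would count as IgG, since SPR detects mass.

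At the chip, I'm injecting roughly 100 µg/mL total IgG, so background equivalent to just 1% of that would rival the III result. Buffer subtraction cannot remove binding of IgG or elution aggregates to the poly-L-lysine surface. The wash should remove most weak sticking, so I doubt this explains the whole signal, but replicate agreement doesn't exclude it.

At the readout, I see only antibody that binds within 180 seconds and remains 60 seconds later. The conversion assumes that the polyclonal mixture does this as efficiently as the monoclonal. Bivalent binding and transport-limited capture would help, but otherwise severalfold differences are possible. Each serotype has its own calibrator, so that error needn't cancel in a twofold comparison.

I'd conclude that the purified fraction has binding equivalent to about 200 and 100 µg/mL of the respective monoclonals, probably mostly from specific IgG. That doesn't establish total anticapsular antibody or a true 2:1 ratio. Before assigning serum IgG concentrations, I'd measure recovery and IgM/IgA carryover, confirm inhibition by free homologous polysaccharide, and check that sample and standard have similar flow dependence and dissociation.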